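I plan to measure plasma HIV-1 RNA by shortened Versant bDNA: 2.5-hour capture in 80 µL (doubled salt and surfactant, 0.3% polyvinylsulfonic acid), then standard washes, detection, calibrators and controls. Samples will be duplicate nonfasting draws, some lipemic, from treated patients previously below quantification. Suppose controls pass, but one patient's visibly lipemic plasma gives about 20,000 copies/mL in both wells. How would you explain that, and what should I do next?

The lipemia is the obvious thing to question, since lipid could impair recovery, encourage nonspecific probe binding or scatter light, and your controls do not share this patient's matrix. But in the Versant procedure the virus is pelleted and the plasma removed, with most lipid floating away from the pellet. The remainder meets protease and surfactant, and the wells are washed before any light is generated. Signal also requires several specific probes to bind together. Your result is more than two hundred times the usual quantification limit, whereas residual lipid would more plausibly cause a modest bias or some loss of virus. The shortened chemistry might affect readings near the limit, but passing negative controls argue against a large general rise in background.

A sample mix-up or contamination could give a number this large. However, agreement between separate draws makes a single-well accident unlikely, and bDNA generates no amplified target to carry over. Mislabelling at collection is worth a quick check.

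I would read this as real viral rebound at roughly 20,000 copies/mL, far beyond a blip, with the lipemia incidental. Tell the treating clinician promptly, verify the sample identity, and confirm on a fresh draw with a validated clinical assay, as you would for any rebound found by a modified method. The clinician should review adherence, treatment interruptions and drug interactions, and request resistance genotyping, ideally while the patient is still taking the regimen. Do not delay this for a fasting sample or a lipid interference study.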